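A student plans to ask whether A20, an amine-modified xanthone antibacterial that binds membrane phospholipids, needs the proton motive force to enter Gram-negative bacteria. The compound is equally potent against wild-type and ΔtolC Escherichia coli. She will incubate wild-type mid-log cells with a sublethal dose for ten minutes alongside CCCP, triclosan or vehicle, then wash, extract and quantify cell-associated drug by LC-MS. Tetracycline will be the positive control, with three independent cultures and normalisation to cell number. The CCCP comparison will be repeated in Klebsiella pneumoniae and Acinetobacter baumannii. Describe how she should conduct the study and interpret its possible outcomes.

She should run the study as planned, reading reduced A20 accumulation with CCCP as evidence for proton motive force dependence. Unchanged accumulation, provided tetracycline uptake falls, indicates that A20 associates with cells independently of it.

She should briefly pretreat matched cultures with each disruptor or vehicle, confirm viability, add A20 for ten minutes, wash rapidly in the cold and extract with an internal standard. Cell-free blanks reveal carryover, and comparisons should use the three cultures as replicates.

CCCP also disables proton-driven efflux, which could hide reduced entry if A20 were substantially exported. However, equal potency in wild-type and ΔtolC cells argues that the major E. coli pumps remove little, so masking is unlikely. A fall with both disruptors strengthens the case for dependence, while triclosan alone is less informative because it also inhibits fatty acid synthesis. No change would fit direct partitioning into phospholipids, since the assay counts membrane-bound drug too. Matching CCCP results in Klebsiella and Acinetobacter would support extending the conclusion to those species.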